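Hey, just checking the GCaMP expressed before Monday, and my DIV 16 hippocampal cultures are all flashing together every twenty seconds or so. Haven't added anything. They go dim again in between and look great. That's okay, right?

Yes, that's normal. Hippocampal cultures at DIV 16 are well connected and commonly fire in synchronised bursts at about that rate. Flashing with a return to a dim baseline tells you that the GCaMP is working and the network is healthy, so pop them back in the incubator.

On Monday, record a few minutes of baseline from each dish. If the bursts would obscure a direct drug response, 0.5 to 1 µM TTX will silence them, but leave it out if you're studying firing or network activity.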